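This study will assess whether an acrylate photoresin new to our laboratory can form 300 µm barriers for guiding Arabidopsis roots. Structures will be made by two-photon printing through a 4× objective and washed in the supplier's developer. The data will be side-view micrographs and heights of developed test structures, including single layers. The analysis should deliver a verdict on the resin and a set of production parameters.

Layer spacing will be selected from developed multilayer blocks. In LCM-BA740 printed through a 4× objective, the height of one layer can overstate usable spacing roughly five times, and blocks sliced too coarsely develop with lost height, lost shape or nothing left. Additional power does not recover them. Whether our resin has a similar gap is unknown, and relying on single layers could lead us to reject a usable material.

**Specimens.** One slide will be written at the intended production power, speed and line spacing. It will carry a single layer at the glass surface and blocks designed at 100 × 100 × 300 µm. Blocks will be sliced at the provisional spacing suggested by single-layer height, and at one half, one fifth and one tenth of that value.

**Processing.** Development will follow the procedure intended for the barriers, and all scoring will take place afterwards.

**Outcomes.** Each block will be viewed from the side and classed as intact, deformed or missing. We will calculate R = measured height / 300 µm. For this application, a block passes if it is intact and R lies between 0.9 and 1.1. The upper bound is included because closer layers and higher power can make blocks too tall.

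**Interpretation.** Loss of both the single layer and the most finely sliced block will be treated as an exposure or adhesion fault, to be corrected before the slide is repeated. Underexposure will be addressed with more power or a slower scan. Where the single layer and finer blocks survive but coarser blocks fail, the coarse spacings will be excluded, without counting against the resin.

**Throughput.** Time savings will be sought through faster scanning, and any new speed must yield passing blocks before adoption.

**Decision.** If any block passes, we will accept the resin for fabrication and print the barriers at the widest passing spacing.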